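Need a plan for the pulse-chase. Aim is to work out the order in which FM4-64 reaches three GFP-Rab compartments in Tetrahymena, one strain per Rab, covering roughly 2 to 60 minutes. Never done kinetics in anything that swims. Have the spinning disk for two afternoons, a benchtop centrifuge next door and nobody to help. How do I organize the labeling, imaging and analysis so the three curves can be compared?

I'd label one tube per strain and image fresh samples at each time point, so you never have to follow a swimming cell. Grow all strains to about 200,000 cells/ml and keep buffer, temperature and handling identical.

Concentrate the cells beforehand at about 600 g for two minutes, to a few million per ml. Pulse with 5 µM FM4-64 for one minute, then dilute 50-fold beside the microscope. This leaves a little dye, but spinning next door would cost you the earliest point. Count time from dye addition.

Sample at 2, 5, 10, 15, 20, 30, 45 and 60 minutes, trapping cells under precast 2% low-melt agarose pads. Aim for ten cells each, recording actual times and taking both channels at each plane with fixed settings. Rehearse once, then run the strains consecutively, allowing 75 minutes each. Repeat all three in a different order on afternoon two. Collect GFP-only and dye-only controls for bleed-through, plus beads for registration.

Image each mount promptly. Immobilized cells can gradually develop what look like multivesicular phagosomes, which collect FM4-64 and could pass for a late compartment. This happens especially in polyethylene oxide, but check your agarose mounts during the rehearsal. Choose cells with few or none, using the red channel with GFP hidden, and log rejections per strain.

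Segment compartments using GFP alone and measure background-subtracted red intensity within them, per cell. Normalize each curve to its own peak and compare times to half maximum, which are less affected by compartment abundance. A curve still rising at 60 minutes gives only a lower bound. Plot the afternoons separately, since they are your replicates, and trust the order if both agree.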